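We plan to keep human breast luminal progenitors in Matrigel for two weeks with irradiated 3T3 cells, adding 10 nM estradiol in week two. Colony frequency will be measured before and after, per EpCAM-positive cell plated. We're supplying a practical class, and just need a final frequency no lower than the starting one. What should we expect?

Carried-over fibroblasts might seem likely to inflate your cell count, but you're counting only epithelial cells.

You do have a support that can act in the same direction as an additive. That causes trouble when you measure the additive against the support, whose own contribution gets discounted. Fibroblasts alone can nearly double progenitor frequency, which is probably why estradiol can look weak beside them. Anyone testing the hormone should therefore use dense, feeder-free gels, and judge signaling by PGR, GREB1, H19 and ESR1 together.

Your comparison, though, is between the whole recipe and the input. However the credit divides between feeders and hormone, the answer is the same.

Expect frequency to hold and probably rise. Results vary among labs, and your planned before-and-after assay will check yours. Keep the feeders, run both colony assays identically, and use the cells if the final frequency matches or exceeds the first.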